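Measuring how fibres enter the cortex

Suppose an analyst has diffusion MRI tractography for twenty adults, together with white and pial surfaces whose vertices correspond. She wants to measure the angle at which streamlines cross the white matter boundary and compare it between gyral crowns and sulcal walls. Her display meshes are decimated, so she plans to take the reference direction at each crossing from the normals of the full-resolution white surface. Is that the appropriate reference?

It is. Refining white-surface normals is wasted effort when orienting dipoles for clean, evoked head-cast MEG inverted with an empirical Bayesian beamformer, where vectors linking white to pial vertices give better fit. Here, however, the quantity is defined relative to the boundary itself. A link vector need not be perpendicular to that boundary and would measure a different angle.

At each crossing, compute θ = arccos(|t · n|), where t is the unit streamline tangent and n is the unit normal, so that zero means perpendicular entry. The analyst should use her full-resolution normals as planned.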